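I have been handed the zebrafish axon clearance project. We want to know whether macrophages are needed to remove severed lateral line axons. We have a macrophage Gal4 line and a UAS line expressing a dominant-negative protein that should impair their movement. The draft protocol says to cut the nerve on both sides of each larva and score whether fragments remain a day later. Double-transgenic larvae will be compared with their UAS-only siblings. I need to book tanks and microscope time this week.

A quick comparison of those two groups would credit the dominant-negative protein with everything the Gal4 line does by itself. Gal4, its insertion site or a linked variant could slow clearance, and healthy UAS-only larvae would reveal none of that. The error can be large: a fly glial driver alone can stall dismantling at half or more of pupal neuromuscular junctions. That estimate rests on limited evidence and does not predict my fish baseline, so I have to measure it.

1. I will include Gal4-only larvae in the first session, alongside double-transgenic and UAS-only larvae. If microscope time is tight, extra time points can wait.
2. I will request an independent macrophage driver now and test it alone as soon as possible.
3. I will raise and injure all groups together, checking developmental landmarks for general delay.
4. I will define failed clearance beforehand and score it blind at a fixed time after injury.
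5. I will calculate excess failure as the double-transgenic proportion minus the higher of the two control proportions. For the confidence interval, I will resample whole larvae, because two nerves in one fish are not independent.
6. If Gal4-only larvae often fail, I will backcross or change drivers. A baseline of one half leaves at most 50 percentage points to detect, however many fish I image. If the baseline is near zero, the original comparison stands.
7. I will seek the same result with a second driver whose baseline is low.

The excess will tell me how much failure the protein adds above background. It will not tell me what fraction of clearance macrophages normally perform. My first edit to the protocol is to stop discarding the Gal4-only siblings during sorting.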